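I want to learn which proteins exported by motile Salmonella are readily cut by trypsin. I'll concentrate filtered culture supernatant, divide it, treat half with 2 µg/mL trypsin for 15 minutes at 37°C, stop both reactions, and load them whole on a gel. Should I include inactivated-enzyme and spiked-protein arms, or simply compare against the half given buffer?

This resembles live-cell shaving, in which a treated sample is judged against a background assumed to be shared. That assumption can fail when treatment changes what is released or recovered. Soluble FlgM, for instance, can appear only in the shaved sample and be mistaken for a surface protein, even when the control is digested overnight.

The cause is unknown, but a difference in release needs cells, and a difference in recovery needs a step where material can be left behind. You remove the cells before dividing the sample, and load everything afterwards. Both halves therefore hold the same exported material.

Use the simple buffer control. Incubate equal volumes side by side, stop them identically, and run them in adjacent lanes. Read bands that weaken or shift with trypsin as cleaved.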